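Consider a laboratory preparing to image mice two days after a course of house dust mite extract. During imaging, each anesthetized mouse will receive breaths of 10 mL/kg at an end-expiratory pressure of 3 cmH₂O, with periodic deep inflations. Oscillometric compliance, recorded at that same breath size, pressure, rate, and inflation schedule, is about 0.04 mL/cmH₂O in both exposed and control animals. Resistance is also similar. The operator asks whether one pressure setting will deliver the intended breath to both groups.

Similar oscillometry readings mislead when they are taken to show that an allergic lung has normal compliance overall. After mite exposure, a slow full-range loop from degassed lungs can reveal a deficit of about a third that small breaths barely register. A study asking whether the allergen impairs baseline mechanics would need that terminal maneuver.

Here, however, the readings will only predict breaths delivered under the very conditions in which they were recorded. Nothing is being extrapolated to another volume range or starting state. Oscillometric compliance, Crs, is the right quantity, and degassing would add nothing to the decision.

Proceed with the ordinary calculation, in which elastic driving pressure equals tidal volume divided by Crs. A 20 g mouse needs 0.2 mL, so the driving pressure is 0.2/0.04 = 5 cmH₂O. Adding the end-expiratory pressure gives a plateau of about 8 cmH₂O. Use this target for both groups, allow enough inspiratory time for filling, and confirm the delivered volume in each animal as usual.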